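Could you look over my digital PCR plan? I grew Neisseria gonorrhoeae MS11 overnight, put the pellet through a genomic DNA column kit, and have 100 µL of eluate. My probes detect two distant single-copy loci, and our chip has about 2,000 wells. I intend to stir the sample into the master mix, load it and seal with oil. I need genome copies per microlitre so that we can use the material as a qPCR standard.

Your plan is fine. Premixing becomes a concern when the aim is to count intact gonococci, because PCR reagents can burst them and disperse their DNA before partitioning. For that job, cells go into the wells in medium, followed by mix and then oil. Your sample has been through an extraction column, so there are no cells left to protect.

Estimate the concentration by fluorometry and prepare a few dilutions expected to give roughly 0.2 to 1.5 copies per well. Combine each with primers, probes and master mix at a final 1x. Mix thoroughly, then load, seal and cycle normally, including a no-template control.

For each locus, copies per well equals −ln(q), where q is the fraction of wells negative for it. Divide by the well volume in microlitres and multiply by the total dilution, including dilution into the reaction. The two estimates should be close, and you can average them if they are.

Expect many wells with just one signal, since extraction shears chromosomes. Include them in each locus's positive count.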